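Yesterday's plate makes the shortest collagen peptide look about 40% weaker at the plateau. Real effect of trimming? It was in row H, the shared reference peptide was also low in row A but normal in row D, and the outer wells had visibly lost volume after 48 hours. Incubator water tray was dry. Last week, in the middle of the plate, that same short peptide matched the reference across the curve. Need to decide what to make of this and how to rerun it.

It's almost certainly an evaporation edge effect. The reference also dropped in an outer row, and your short peptide matched it last week mid-plate. Exclude the outer wells and rerun:

1. Refill the incubator tray and let the humidity recover.
2. Fill all perimeter wells with 200 µl sterile PBS, using only the inner 60 for cells.
3. Run fresh dilutions of the short, full-length and reference peptides in triplicate, splitting across plates if needed, with reference and no-peptide controls on each. Vary positions between replicates.
4. Check volumes at 48 hours, then compare plateaus and EC50s.

If the curves match, trimming has cost nothing measurable. If the short peptide stays low, try a fresh aliquot before blaming its length. Should wells still dry out, use a loosely lidded humidified box.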